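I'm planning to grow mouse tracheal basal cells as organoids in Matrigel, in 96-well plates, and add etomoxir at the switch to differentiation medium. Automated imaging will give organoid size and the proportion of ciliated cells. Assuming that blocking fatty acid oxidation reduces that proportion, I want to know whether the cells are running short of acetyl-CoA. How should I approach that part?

You are trying to identify a missing product, and such questions invite an add-back. Its hidden requirement is that otherwise normal cells behave normally with the addition. If they don't, you may just exchange one cause of failure for another and see no change.

On air-liquid interface inserts, mouse airway cells can fail to differentiate when given only 5 mM acetate or citrate, even neutralised. A brake on fatty acid oxidation is plausible but unproven. I can only suspect the same in organoids, and results are already uneven across labs. If it carries over, poorly ciliated "rescued" organoids would steer you away from acetyl-CoA for no good reason.

Use your plate format to settle this. Lay out an acetate series descending from 5 mM to zero, with and without etomoxir, holding sodium and pH constant. Repeat with three independent isolations. Look at the etomoxir-free rows first, and interpret a failed rescue only at concentrations where those rows ciliate normally. Save metabolite extraction for those concentrations, if any qualify.

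On a second plate, restrict cytosolic acetyl-CoA production by inhibiting SLC25A1 or ATP citrate lyase from the medium switch. Healthy organoids with fewer ciliated cells would be consistent with your idea. On inserts this blockade sometimes reduces ciliation and sometimes doesn't, so follow any normal result with a histone acetylation check for depletion, and with knockdown or BMS-303141.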